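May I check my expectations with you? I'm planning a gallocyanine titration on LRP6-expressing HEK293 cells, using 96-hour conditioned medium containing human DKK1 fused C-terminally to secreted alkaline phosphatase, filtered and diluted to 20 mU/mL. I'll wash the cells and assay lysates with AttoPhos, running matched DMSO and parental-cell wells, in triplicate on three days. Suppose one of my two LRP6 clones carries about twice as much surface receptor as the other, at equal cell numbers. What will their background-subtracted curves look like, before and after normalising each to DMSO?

The phosphatase tag deserves a thought, because it adjoins DKK1's C-terminal LRP6-binding domain. It would have to nearly abolish binding to spoil the comparison, however, and DKK1 generally tolerates C-terminal fusions. Any modest affinity loss, or deterioration during 96 hours of conditioning, affects both clones equally.

Gallocyanine is coloured and could absorb AttoPhos fluorescence or inhibit the enzyme, but washing removes most of it before lysis. Mimicking inhibition would take substantial carryover, which spiking treated-cell lysate with a fixed amount of phosphatase would reveal. Matched wells cover DMSO, endogenous phosphatase and nonspecific sticking.

The richer clone could also deplete the ligand and shift its curve rightwards. Your 20 mU/mL is probably subnanomolar, but this requires capturing a sizeable share of the input, which is unlikely at ordinary cell numbers and volumes. Bound activity below roughly a tenth of input settles it.

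I would expect two descending curves, with the higher-expressing clone giving about twice the background-subtracted signal at each concentration until both approach baseline. Receptor number sets the height, while fractional occupancy depends on the shared ligand and inhibitor concentrations and affinities. After normalising each to DMSO, the curves should essentially overlap, with the same IC50 and somewhat more scatter in the lower-expressing clone.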